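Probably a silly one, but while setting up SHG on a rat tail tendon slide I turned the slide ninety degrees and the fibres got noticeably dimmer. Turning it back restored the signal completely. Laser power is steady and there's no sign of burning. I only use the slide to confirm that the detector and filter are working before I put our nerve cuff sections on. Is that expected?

Yes, that's expected. SHG depends on the angle between the fibres and the laser's linear polarisation, and tendon is so well aligned that the effect is obvious. It is usually brightest with the fibres roughly parallel to the polarisation and dimmer when they lie across it. Your detector and filter are doing their job.

Mark the bright orientation on the slide and use it each time, at the same power and gain, so your checks are comparable.

Collagen around your nerve cuffs will behave the same way, so a uniform capsule can show bright and dim arcs. If you plan to quantify it, use a quarter-wave plate adjusted for circular polarisation at the sample, or average images taken with the polarisation at 0, 60 and 120 degrees.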